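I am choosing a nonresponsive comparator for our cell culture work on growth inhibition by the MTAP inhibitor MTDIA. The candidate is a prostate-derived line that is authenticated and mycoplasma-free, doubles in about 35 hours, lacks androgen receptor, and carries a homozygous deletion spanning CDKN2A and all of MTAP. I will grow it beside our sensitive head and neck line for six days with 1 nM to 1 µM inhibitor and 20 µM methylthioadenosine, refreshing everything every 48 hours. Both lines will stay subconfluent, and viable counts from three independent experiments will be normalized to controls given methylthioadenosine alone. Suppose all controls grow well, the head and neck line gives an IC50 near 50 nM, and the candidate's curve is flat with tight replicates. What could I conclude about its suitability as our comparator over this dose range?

A flat curve can mean that cells grew too little for inhibition to show, but six days gives your candidate about four doublings, enough to reveal a meaningful slowdown. Keeping the cultures subconfluent prevents controls from reaching a ceiling while treated cells catch up. Inactive compound is also an unlikely explanation, because you refresh it regularly and the head and neck line responds alongside the candidate.

The methylthioadenosine deserves a thought, since cells without MTAP cannot clear it by the usual route. If 20 µM had already arrested them, there would be no growth left for the inhibitor to suppress. Your controls receive that same concentration and grow well, however, so the assay retains room to detect an effect. Authentication, negative mycoplasma tests and tight independent replicates leave little reason to suspect a culture artifact.

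The deletion makes the result biologically sensible. MTDIA acts by inhibiting MTAP, and a line missing both copies of the entire gene has no cellular enzyme to inhibit. You would expect no response unless the compound affected growth through something else. A flat curve up to 1 µM, about twenty times the sensitive line's IC50, argues against such toxicity in these cells over your working range.

Do the prostate origin, missing androgen receptor and CDKN2A loss undermine the comparison? They would matter if you used these two lines alone to prove that MTAP status causes the difference. Likewise, a line lacking the target could not explain how cells that retain it become resistant. But you are choosing a line that reliably does not respond, and neither limitation interferes with that purpose.

On the results you describe, I would be confident that the candidate is a suitable nonresponsive comparator from 1 nM to 1 µM under these culture conditions. Describe it as MTAP-null when you report the work, so readers understand the likely basis of its insensitivity, and go ahead with the design as it stands.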